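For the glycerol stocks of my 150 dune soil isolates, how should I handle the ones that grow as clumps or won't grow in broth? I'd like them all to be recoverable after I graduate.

Freeze them straight from plates, as neither group needs broth. Grow each pure isolate on the agar it likes, scrape several loopfuls of fresh growth into 1 ml of sterile medium with 20% final glycerol, mix and store at −80 °C. Liquid R2A or dilute tryptic soy broth suits most soil isolates. Make the suspension visibly milky, using several plates for tiny colonies.

Clumps survive freezing well, so just vortex briefly with sterile glass beads to distribute them. For powdery, Streptomyces-like isolates, wait for good sporulation and harvest the spores into 20% glycerol. For leathery colonies embedded in the agar, freeze five or so small plugs covered with the glycerol medium, and revive by smearing one over a fresh plate.

Make at least two vials each, a working stock and an untouched master in a separate freezer. After a week or two, test every isolate by scraping a little frozen material onto its original agar without thawing the vial. Plugs usually need thawing, so prepare spares. Give slow growers three to four weeks, and keep the source plates until recovery and purity are confirmed. Retry failures with more biomass or 7% DMSO.

Before you graduate, give a named colleague a spreadsheet of box positions, media, temperatures, days to growth and colony photographs, and have them revive a few awkward isolates using only your notes.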